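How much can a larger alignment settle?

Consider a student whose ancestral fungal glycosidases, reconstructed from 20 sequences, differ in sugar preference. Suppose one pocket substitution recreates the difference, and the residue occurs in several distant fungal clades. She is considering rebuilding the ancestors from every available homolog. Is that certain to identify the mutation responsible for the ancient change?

The residue's scattered distribution suggests repeated evolution, so skipping the rebuild risks crediting a later mutation. In plant methyltransferases, a substitution can reproduce a shift yet leave its branch under denser sampling while the shift persists, perhaps because sparse data merge separate gains. The risk in fungi is unmeasured.

No, success is not certain: the new ancestors remain inferences, and no safe sample size is established. She should still rerun her pipeline unchanged and examine both nodes. A single origin on that branch, stable across trees and models, justifies "likely cause." Anything less warrants only "sufficient."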